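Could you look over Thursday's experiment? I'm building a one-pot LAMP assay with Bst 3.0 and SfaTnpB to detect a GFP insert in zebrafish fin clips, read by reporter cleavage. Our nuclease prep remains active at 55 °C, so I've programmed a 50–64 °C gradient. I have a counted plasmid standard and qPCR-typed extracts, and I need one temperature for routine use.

Move the gradient down to 42, 44, 46, 48, 50, 52 and 54 °C. Yours is probably centred about ten degrees too high. Activity at 55 °C alone doesn't guarantee activity amid LAMP, and one working nuclease cuts so many reporters that you can afford weak amplification.

1. Load about 1,000 plasmid copies per complete reaction, with a blank at each temperature. Compare reporter fluorescence, and keep bright conditions even if they lack ladders.
2. Challenge the nuclease with primers, polymerase, both or neither, using equal heat-inactivated amplicon throughout.
3. If cleavage drops, try primers at one third and the remaining LAMP reagents, including polymerase, at 70%. Use 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Retest the cooler wells down to a few copies per microlitre for 40 minutes. Take the most consistently sensitive temperature with clean blanks, widening the gradient if an end wins.
5. Check your typed extracts and related non-targets for mispriming.

I'd expect about 48 °C, though experience across primer sets is limited and anything under 46 °C is exploratory.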